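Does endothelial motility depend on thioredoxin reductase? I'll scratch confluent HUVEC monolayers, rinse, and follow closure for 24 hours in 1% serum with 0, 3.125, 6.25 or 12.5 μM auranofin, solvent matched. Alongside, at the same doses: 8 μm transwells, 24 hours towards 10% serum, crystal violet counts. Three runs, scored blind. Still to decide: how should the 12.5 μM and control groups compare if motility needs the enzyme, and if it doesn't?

The 1% serum matters at these doses. Albumin binds much of the gold from auranofin, so low serum leaves more to enter cells. Roughly 1 μM or less usually inhibits thioredoxin reductase substantially, and a few micromolar for a day kills many cultured cells. Serum-starved HUVECs at 12.5 μM will very probably round up, die and detach, and even 3.125 μM may be lethal.

So the comparison should look the same whether or not motility needs the enzyme: controls migrate, while 12.5 μM leaves an open scratch in a disintegrating monolayer and few cells beneath the filter. The 10% serum below the transwell may protect somewhat, but low counts there still can't separate death from immobility.

I'll first titrate from about 0.03 to 1 μM, measuring enzyme activity, attached cell number and live/dead staining at 24 hours in each assay's medium. Slower migration with the enzyme inhibited and viability intact would support dependence, to be confirmed by TXNRD1 knockdown. Normal migration despite strong inhibition would argue against it.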